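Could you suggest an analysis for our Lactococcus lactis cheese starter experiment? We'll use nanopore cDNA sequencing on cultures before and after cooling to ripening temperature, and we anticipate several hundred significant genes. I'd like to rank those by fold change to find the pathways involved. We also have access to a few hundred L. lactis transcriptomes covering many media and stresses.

First calculate each gene's spread in log expression across that collection, corrected for its mean. Correlate this with absolute log fold change among your significant genes, using Spearman's coefficient. In several bacteria, generally changeable genes show bigger changes, and in Mycobacterium tuberculosis this steers enrichment toward changeable pathways. Your species and platform need their own check.

Without a positive correlation, keep your ranking. With one, regress out the spread and present both enrichments, since adjustment isn't proven more accurate. Test any added pathways independently, and keep considering those that drop out.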